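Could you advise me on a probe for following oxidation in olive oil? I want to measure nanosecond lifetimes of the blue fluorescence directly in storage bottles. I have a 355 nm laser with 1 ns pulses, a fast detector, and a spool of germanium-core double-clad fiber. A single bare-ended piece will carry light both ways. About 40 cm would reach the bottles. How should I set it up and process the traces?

Cut about 2 m instead, and launch into the inner cladding. The fiber emits blue light too, but mostly as a burst from its launch end. Each meter delays the oil's signal by about 10 ns relative to that burst, so 40 cm would leave them overlapping, whereas 1.6 m or more can separate them. Keep only the second pulse, from the dip before it through five to seven lifetimes. Remove the baseline and take its centroid minus the instrument delay, calibrated with a known dye. This has little testing across fibers, so check that pure water reads flat in your window.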